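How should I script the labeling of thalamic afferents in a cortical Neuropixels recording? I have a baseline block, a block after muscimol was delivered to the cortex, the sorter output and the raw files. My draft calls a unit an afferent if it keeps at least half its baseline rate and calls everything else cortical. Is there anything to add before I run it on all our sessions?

That rule could put most of your afferents in the cortical bin. Thalamic axons may keep only about 20% of their rate under cortical muscimol. They stand out because the surrounding neurons keep next to nothing. No threshold has been validated for single units, so restructure the script:

1. Load small, multipeaked and multiunit clusters too.
2. Build all-channel averages from up to 50,000 raw spike-band events each, with sampling offsets corrected. View them clipped near 5 µV.
3. Flag units whose initial spike precedes a slow peak longer than 1 ms on more than 10 Neuropixels 1.0 channels.
4. Skip units with altered waveforms and regions where cortex stayed active.
5. Report the remaining rate and the after/before ratio beside those of adjacent cortical cells.

Flagged units that clearly outlast their neighbors are putative afferents. Leave contradictory cases unassigned. Confirmation requires their firing to disappear when you silence the source nucleus with tetrodotoxin (100 nL, 100 µM). Reports from different groups are mixed, so run that control in your preparation before trusting the batch output.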